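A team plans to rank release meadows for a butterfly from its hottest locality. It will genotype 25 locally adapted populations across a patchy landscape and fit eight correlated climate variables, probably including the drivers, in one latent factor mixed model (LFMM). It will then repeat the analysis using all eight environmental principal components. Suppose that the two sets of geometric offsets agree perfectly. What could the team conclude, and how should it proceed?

Model answer. Both analyses estimate many effects at once from a few observations in which the predictors largely vary together. Such data contain little information about what happens when the predictors part company, so estimates in those directions are imprecise. Rotating the axes supplies no new information.

Keeping all eight components therefore reproduces the joint fit, errors included, and the agreement is guaranteed. With only 25 populations, those errors probably inflate the meadows' offsets by differing amounts. The team could believe it had confirmed a ranking that is actually poorer than one based on environmental distance alone, and release butterflies in inferior meadows.

Because the drivers are probably among the variables, the team should fit eight LFMMs, each with one standardized variable, choosing the number of latent factors from a genetic principal component analysis. Shared effects are then counted repeatedly, but this can cost less than unstable coefficients, an advantage so far supported only by simulation. The effect vectors become the columns of B, with L rows for SNPs. Each meadow's offset is dᵀBᵀBd/L, where d is its identically scaled difference from the source, and lower is better. The full matrix product is required, because adding eight single-variable offsets would lose the off-diagonal terms.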